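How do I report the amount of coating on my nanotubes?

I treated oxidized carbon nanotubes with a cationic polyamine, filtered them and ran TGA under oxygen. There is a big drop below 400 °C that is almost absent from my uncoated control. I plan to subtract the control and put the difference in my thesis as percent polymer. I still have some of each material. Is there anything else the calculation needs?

That difference could be two or three times your real polymer content, with the nanotube share correspondingly too low. Your control shows how tubes behave without a coating. Once coated, they can apparently burn in the same temperature range as the polyamine, and the balance cannot tell whose mass is leaving.

Send all three materials for CHN analysis: product, uncoated oxidized tubes and the exact polymer you used, with the same counterion. First rinse the product free of loose polymer and any nitrogenous solvent or reagent, then dry everything well. With nitrogen in mass percent, use:

Percent polymer = 100 × (N_product − N_control)/(N_polymer − N_control).

Ask for replicates so you know the nitrogen gain is real. This works best when the tubes contain little nitrogen, and it assumes binding leaves the polymer's composition unchanged.

Don't just divide your TGA figure by three. The evidence for early burning is indirect and narrow. You can check your own loading by assaying the filtrate and washes and subtracting that polymer from what you added. Until you have more than TGA, report only mass loss.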